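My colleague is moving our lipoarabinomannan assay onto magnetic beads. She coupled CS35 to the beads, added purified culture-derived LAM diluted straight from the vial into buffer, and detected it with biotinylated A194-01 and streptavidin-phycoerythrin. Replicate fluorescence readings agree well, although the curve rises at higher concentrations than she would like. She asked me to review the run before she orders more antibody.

The usual response is to add antibody and keep the antigen intact, but that leaves many binding sites probably hidden. Native LAM carries succinate and other esters on the arabinan ends these antibodies recognize.

I recommend removing the esters before buying anything. She should bring an aliquot to 0.25 N NaOH at 37 °C and withdraw samples at 30, 60 and 120 minutes. Each needs equimolar acid and desalting. A reference aliquot should receive already neutralized reagents and the same handling. After equalizing carbohydrate concentrations, she can run full dilution curves, divide the reference EC50 by each treated EC50, and adopt the shortest incubation giving the full shift.

With this pair in plate sandwiches, saturation takes about a tenth as much antigen after treatment. The size of the gain on beads is unestablished, so her curves must settle it. She should avoid checking the product by coating it on polystyrene. Base also removes the fatty acids that probably hold LAM on plastic, making good material look damaged. Her beads hold it by its sugars.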